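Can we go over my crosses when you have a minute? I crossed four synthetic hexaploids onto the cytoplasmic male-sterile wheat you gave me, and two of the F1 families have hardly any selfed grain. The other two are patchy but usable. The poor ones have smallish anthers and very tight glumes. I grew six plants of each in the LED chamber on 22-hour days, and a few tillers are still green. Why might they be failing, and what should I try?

Restoration is probably poor in those two F1s, given the small anthers. Tight glumes are usual in synthetics and shouldn't prevent selfing, though they can hide grain, so dissect a few heads.

1. Stain nearly mature anthers from the green tillers with iodine, alongside a better family. Mostly pale, shrunken pollen indicates male sterility.
2. Give a few heads good wheat pollen, ideally the maintainer's. Seed set confirms female fertility and rescues backcross grain. Failure suggests stress or chromosome problems, so recross using other plants of those synthetics.
3. Resow all four under 16-hour days at about 20°C, with a known restored hybrid, and bag the heads. Speed breeding conditions may worsen marginal restoration.

If the poor two stay sterile while the check sets well, continue with the usable families. If the sterile line is a kotschyi 1RS.1BL type, though, a nearly sterile F1 can hide a working restorer, so score maintainer backcross plants carrying the synthetic's 1BS before recording either as a nonrestorer.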